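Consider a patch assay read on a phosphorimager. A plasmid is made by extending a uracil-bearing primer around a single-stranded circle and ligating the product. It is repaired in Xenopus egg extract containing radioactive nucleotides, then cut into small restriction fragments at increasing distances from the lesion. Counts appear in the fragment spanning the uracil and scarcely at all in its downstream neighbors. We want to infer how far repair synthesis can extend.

Supercoil half the substrate with gyrase and ATP, for about three hours at 37°C, and assay it beside a mock-treated half, after purifying both and checking topology without intercalator. The reasoning runs as follows. Counts at a distance require patches reaching that distance. Patch length in egg extract depends on starting topology. Ligation leaves circles relaxed, where patches seldom exceed two nucleotides, whereas supercoiling can make longer ones predominate. Unlabeled neighboring fragments therefore cannot establish an enzymatic limit, whatever the detector. Evidence for this dependence is sparse, so let your paired lanes test it.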